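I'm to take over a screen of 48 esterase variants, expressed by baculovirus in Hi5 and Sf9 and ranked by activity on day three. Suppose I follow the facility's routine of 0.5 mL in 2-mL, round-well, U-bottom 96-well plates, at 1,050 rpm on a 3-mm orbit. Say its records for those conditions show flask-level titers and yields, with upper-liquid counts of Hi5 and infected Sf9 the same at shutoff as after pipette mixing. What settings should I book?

I should book the usual 1,050 rpm. Going below 1,200 in these plates can allow Hi5 and swollen, infected Sf9 to settle, so I would start at 1,200 if this were a new setup or the records covered only healthy Sf9. Here they cover the very cells at risk, in my plates and at my volume. Mixing doesn't raise their counts, so they are staying suspended, and production equals that in flasks. There is nothing for another pilot to resolve. I'll put all 48 variants through the existing routine.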